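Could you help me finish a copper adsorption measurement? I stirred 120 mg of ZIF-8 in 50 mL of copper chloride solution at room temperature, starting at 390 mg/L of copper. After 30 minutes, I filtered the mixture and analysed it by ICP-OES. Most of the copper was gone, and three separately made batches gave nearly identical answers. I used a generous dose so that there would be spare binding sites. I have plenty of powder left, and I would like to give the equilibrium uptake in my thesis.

Readings like yours arise from fast copper capture, which can be followed by a slower change in the solid itself. As ZIF-8 transforms, some copper can return to solution, probably because it was only weakly bound. Spare sorbent does not rule this out, and your batches could agree simply because they all pass through the same temporary peak.

Under your conditions, the plateau could be about 20–25% below your present uptake. Results from different laboratories are mixed and the mechanism is inferred, so check your own material as follows. The time series matters most.

1. Prepare a separate vessel for each time and batch, keeping your current recipe. Stop them at 5, 10, 20, 30, 45, 60, 75, 90 and 120 minutes, and at 6 and 24 hours. Filter each immediately, and measure both copper and zinc.
2. Calculate q = (C₀ − Cₜ)V/m, where C₀ is 390 mg/L, Cₜ is the copper concentration at that time, V is 0.050 L and m is the initial 0.120 g. Complete removal would give 162.5 mg/g, which is only a ceiling.
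3. Graph concentration against time before fitting anything. A minimum followed by a climb larger than the replicate scatter shows release.
4. Take equilibrium uptake from the late region where several consecutive points agree within error. If they still drift, run longer.
5. If uptake falls, do not trust the pseudo-second-order fit, t/q = 1/(kqₑ²) + t/qₑ, for either the rate constant k or the equilibrium uptake qₑ. It can describe only a rise. A curved plot of t/q against t is a warning.
6. Compare diffraction patterns of fresh and exposed powder. Weigh and digest the recovered solid to balance both metals. If the phase has changed, assign the plateau to the transformed material.

In your thesis, label the existing result as 30-minute uptake, and list any peak separately as transient.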